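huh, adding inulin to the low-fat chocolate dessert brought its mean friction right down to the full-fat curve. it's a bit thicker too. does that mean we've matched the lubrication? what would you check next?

You've matched mean friction under those test conditions, which is encouraging, but the extra thickness could explain some or all of it. A more viscous sample separates the surfaces at lower speeds, shifting the curve left without necessarily lubricating the way fat does.

I'd first measure flow curves for all three desserts at the test temperature and replot friction against speed times viscosity. Use the highest reliable shear rate, ideally 1,000 per second or more. If the inulin curve collapses onto the plain low-fat one, the benefit is mostly viscosity. If it stays with the full-fat, especially at low speed, you have a stronger case. A low-fat control thickened to the same viscosity with maltodextrin makes a useful cross-check.

Then look at the individual traces from at least three fresh loadings each, since means can hide stick-slip and breakdown. Friction can fall more between sweeps in a thickened low-fat product than in a full-fat one, so pooling sweeps or dropping the first could flatter your match. To see whether that applies to your dessert, average only same-numbered sweeps across loadings and check that the match holds in sweep one. Try a minute at around 10 mm/s and 37 °C with saliva added, too, because fat can leave a lasting film where inulin may wash away.

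If the match survives, have a small panel rate creaminess and mouthcoating. Compare samples of the same age and repeat after a week, as long-chain inulin can keep crystallising in the fridge and turn firmer or gritty.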